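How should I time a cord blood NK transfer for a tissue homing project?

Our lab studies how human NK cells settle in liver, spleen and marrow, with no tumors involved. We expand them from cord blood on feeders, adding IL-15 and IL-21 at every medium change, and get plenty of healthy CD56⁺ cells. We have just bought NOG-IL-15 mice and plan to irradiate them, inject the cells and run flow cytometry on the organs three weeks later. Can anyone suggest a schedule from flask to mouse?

The most important change is to stop the cytokines two to four days before injection. Feeding them to the end produces highly activated cells, which can make mice lose weight in the first 24–48 hours as human IFN-γ rises in plasma. This usually passes, but irradiation worsens it and some donors' cells make it drastic. Rinsing at harvest does not quiet the cells, and removing T cells addresses graft-versus-host disease, which comes later.

1. Expand for roughly fourteen days, growing more than you need because some cells will be lost. Use a first expansion if possible, as thawed, re-expanded cells grow and engraft less well.
2. Give the mice 0.9 Gy four days ahead of transfer. Your strain does poorly at 1.5 Gy.
3. Two days ahead, stain a sample for CD69, CD16, NKp46, NKG2D and viability. Wash the remainder and reseed at about one million per mL in RPMI with 10% serum. Leave cytokines out of this medium and every top-up.
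4. Repeat the stain on transfer day. You want lower CD69 with everything else maintained.
5. Weigh the mice, wash the cells and give a single intravenous dose of ten million.
6. Continue weighing daily under your approved humane endpoints. Measure plasma human IFN-γ during the first two days, and look for human CD45⁺CD56⁺ cells at about three weeks.

Run this in a few irradiated mice for each cord unit before committing a cohort. You are looking for level weights, little or no IFN-γ and lasting engraftment. If the cells stay activated or the mice get lighter, extend the rest to four days or use another unit.

Resting does not appear to reduce persistence, since these mice provide human IL-15. Do not count on that in hosts without human cytokine support. The approach also rests on one laboratory's work, so your pilot needs to establish that it suits cord blood. Keep the rest period identical across the groups you compare, because activation state can influence homing.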